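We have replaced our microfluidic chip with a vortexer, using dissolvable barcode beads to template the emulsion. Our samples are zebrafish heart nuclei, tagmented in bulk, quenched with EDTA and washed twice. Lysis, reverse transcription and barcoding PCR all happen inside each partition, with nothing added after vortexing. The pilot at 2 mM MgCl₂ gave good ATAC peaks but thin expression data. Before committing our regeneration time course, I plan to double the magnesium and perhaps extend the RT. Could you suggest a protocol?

Double the magnesium, but add a Tn5 decoy and an adapter blocker before you vortex. Otherwise, expect better RNA and a lower ATAC fraction of reads in peaks (FRiP).

However the partitions are formed, they enclose whatever travels with the nuclei. Quenching and washing appear to leave some Tn5 and free adapters behind. Magnesium can then restart the enzyme just as lysis exposes more DNA, and the adapters can act as stray primers.

1. Set MgCl₂ to 4 mM. Calculate every concentration as final in the partition, counting the bead volume.
2. Add 1 µM decoy duplex DNA to occupy Tn5. None of your primers should be able to amplify it.
3. Add 0.5 µM oligonucleotide complementary to the Tn5 adapter, with its 3′ end blocked against extension.
4. For the remaining mix, one workable choice is 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM extra dCTP and 1 µM template-switching oligonucleotide, plus enzymes, primers and RNase inhibitor. Retitrate magnesium if you alter the nucleotides, which bind it.
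5. Begin with RT at 42°C for 90 minutes, and fill the Tn5 gaps before the first denaturation. Longer RT can also cost FRiP.
6. Divide one preparation among five conditions: 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. At matched depth, look for FRiP near the first condition and RNA UMIs per nucleus near the second.
7. Count and discard cross-modality reads using the constant sequence after the barcode. A low count does not rule out genomic background, so you still need FRiP.

Either additive may suffice, synergy is unproven, and the mechanism is mostly inferred. Treat these doses as starting points for your Tn5 load and primers, and verify that the blocker leaves barcoding intact before using the time-course hearts.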